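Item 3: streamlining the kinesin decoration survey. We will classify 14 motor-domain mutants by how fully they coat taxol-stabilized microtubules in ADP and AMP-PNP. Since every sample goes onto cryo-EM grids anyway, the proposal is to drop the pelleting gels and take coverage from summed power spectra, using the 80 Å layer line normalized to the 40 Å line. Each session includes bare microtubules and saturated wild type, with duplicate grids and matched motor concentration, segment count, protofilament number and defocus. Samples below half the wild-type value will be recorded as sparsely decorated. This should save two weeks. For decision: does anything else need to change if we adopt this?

The 80 Å layer line grows when motors add density once per tubulin dimer, but only to the extent that this density repeats in register. Pelleting counts bound motor whether it is ordered or not. The two should agree reasonably well for rigidly docked heads, as expected for wild type in AMP-PNP. In ADP, kinesin binds weakly and can remain attached while mobile, and motor-domain mutations may loosen docking in either nucleotide. Axial scatter of only about 11 Å would halve the layer line intensity without removing a single motor.

A well-coated but disordered mutant could therefore be recorded as sparsely decorated. Normalizing to the 40 Å line helps with image quality and the amount of tubulin, but cannot restore signal lost to disorder. Bare microtubules and saturated wild type set the endpoints without showing how a mobile mutant behaves between them. Duplicate grids and matched imaging conditions control technical variation, yet would reproduce this error faithfully. Because mutation and nucleotide can each change both order and occupancy, the risk falls directly on the comparison being made.

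The ambiguity is mostly on one side. A strong layer line is good evidence of substantial coverage, so those samples need no gel. A weak line could mean few motors or poorly ordered ones. Inspecting the micrographs may reveal an obvious fuzzy coat, but mobile heads are hard to count against free protein, so a seemingly bare wall would not settle it.

Adopt the power spectra as the first pass, but retain pelleting for samples below the cutoff, using the grid buffer and concentrations alongside wild type and a no-microtubule control. If bound motor per tubulin is also low, record sparse decoration. If it remains high, record the sample as bound but lacking ordered decoration. This gives up part of the two weeks to keep those outcomes distinct.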